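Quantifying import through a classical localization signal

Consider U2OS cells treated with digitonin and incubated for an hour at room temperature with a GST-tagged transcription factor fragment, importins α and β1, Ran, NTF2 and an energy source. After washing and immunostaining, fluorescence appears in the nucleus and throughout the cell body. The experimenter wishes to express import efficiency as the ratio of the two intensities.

The cytoplasmic signal has survived washing, which suggests cargo adhering to remnants and depressing the ratio. Repeat with 0.01% Triton X-100 in the transport mix. This dose can reduce adhesion slightly better than 1% BSA without opening nuclei to antibodies; 0.1% BSA cannot be assumed adequate. Because evidence is limited, verify integrity after the full incubation. With no detergent during staining, a PARP antibody should label nuclei only in a 0.25% Triton control. A cargo-sized dextran should also stay out. If nuclei leak, lower the dose or use 1% BSA.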